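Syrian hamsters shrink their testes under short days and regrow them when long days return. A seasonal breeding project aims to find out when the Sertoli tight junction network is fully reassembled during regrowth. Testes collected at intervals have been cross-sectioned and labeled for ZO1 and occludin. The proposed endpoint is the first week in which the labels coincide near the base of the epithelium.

Model the junctions as a mesh on a cylinder. A transverse plane intersects it in points and arcs. Break the mesh, and the surviving pieces still yield basal points and arcs carrying both labels. Coincidence therefore cannot date reassembly.

Connections run along the cylinder, so that surface must be imaged. Stain whole tubules for ZO1, collect confocal stacks, and project only the near wall, since superimposed walls could conceal gaps. Look for closed cell outlines at each time point. This approach comes from mice, so first confirm connected staining in long-day hamsters.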